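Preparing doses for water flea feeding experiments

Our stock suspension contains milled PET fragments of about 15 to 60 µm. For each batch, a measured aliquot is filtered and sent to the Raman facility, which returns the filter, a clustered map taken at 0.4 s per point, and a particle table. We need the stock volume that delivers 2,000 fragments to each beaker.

1. Base the dose on an optical count. Quick maps leave weak spectra unassigned, losing rims and whole fragments. Missing half the fragments would double your dose, and area usually suffers more.
2. Photograph the clamped filter in darkfield, giving the smallest fragments over 50 pixels each. Keep deposits sparse, because touching fragments merge.
3. Blur lightly and threshold locally, in separate passes for large and small fragments, because global thresholds miss faint objects. Validate against hand-marked images, checking misses and false detections separately.
4. Collect about 20 s of Raman signal near each centre, where it is strong, and match it to a library. Try extra positions on some fragments to confirm that one suffices.
5. Calculate concentration as C = kN/(nV), where k of n randomly chosen objects are PET, N were detected and V is the aliquot volume. This excludes dust. Dispense a volume of 2,000/C.
6. Overlay the facility's map and divide its PET area by the confirmed optical area. Findings on mapping losses are mixed, so we need our own recovery figure.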